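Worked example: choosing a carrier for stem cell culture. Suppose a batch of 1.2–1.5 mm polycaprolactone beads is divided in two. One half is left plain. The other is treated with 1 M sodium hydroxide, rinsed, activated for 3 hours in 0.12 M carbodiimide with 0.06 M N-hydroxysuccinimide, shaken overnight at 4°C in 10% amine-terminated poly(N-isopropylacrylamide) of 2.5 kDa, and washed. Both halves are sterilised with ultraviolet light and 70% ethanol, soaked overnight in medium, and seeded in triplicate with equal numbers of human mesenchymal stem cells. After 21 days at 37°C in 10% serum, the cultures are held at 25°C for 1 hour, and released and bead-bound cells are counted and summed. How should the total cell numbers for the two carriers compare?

Let's land on a bead as a stem cell. On plain polycaprolactone, we grip adsorbed serum proteins. On the grafted bead at 37°C, the chains are collapsed and also adsorb protein. Could they still keep us off? That takes a thick or dense hydrated layer, and 2.5 kDa chains coupled from solution give only a few nanometres at most. The alkali-etched surface underneath may even help us attach, while the coupling reagents and ethanol have long since washed away.

Next come the feeds. If we cool below about 32°C, our footing softens, but letting go generally takes tens of minutes. A quick change with warm medium should lose few of us. Over three weeks, we spread and divide until space becomes limiting, which narrows any early difference between equally sized beads.

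Finally, we spend an hour at 25°C. Many of us leave the grafted beads and few leave the plain ones, but that is too brief for appreciable death or division, and both pools are counted.

We should therefore expect similar totals, with the grafted carrier possibly slightly ahead. The clear difference will be the larger released fraction from the grafted beads.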